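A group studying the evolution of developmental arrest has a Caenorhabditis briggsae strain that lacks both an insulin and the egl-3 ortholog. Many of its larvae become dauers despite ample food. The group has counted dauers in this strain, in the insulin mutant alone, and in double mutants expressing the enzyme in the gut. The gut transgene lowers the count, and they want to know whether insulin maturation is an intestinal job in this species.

Start from what produces a count. A larva develops when enough mature insulin reaches its receptors, wherever the precursor was cut. Convertases travel through the secretory pathway, so gut enzyme might meet neuronal precursor after release. Local and distant processing could therefore give the same count.

Let M be the double mutant's dauer frequency, B the insulin mutant's, and T the transgenic animals'. Losing the enzyme adds M − B, and the transgene takes away M − T. Fractional rescue is thus (M − T)/(M − B), which measures only how well a source can substitute.

To learn about location, map enzyme and substrates separately. Calculate rescue from neurons, gut and a tissue lacking the enzyme, using non-transgenic siblings for M and comparing expression levels. Then remove the endogenous enzyme tissue by tissue in the insulin mutant, and confirm with single-copy rescue.

In C. elegans dauer formation, intestine can rescue at least as well as neurons, but the evidence is thin, and labs studying other phenotypes get differing results. These tests must decide the matter for C. briggsae.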